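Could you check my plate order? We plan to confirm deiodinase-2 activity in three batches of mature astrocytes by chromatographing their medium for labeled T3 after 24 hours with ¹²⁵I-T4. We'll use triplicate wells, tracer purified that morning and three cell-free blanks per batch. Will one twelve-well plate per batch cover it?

Most people would worry about tracer impurities, but your purification and blanks handle those. I looked harder at the gap between making a product and finding it outside the cell, since any added condition for detection can hide a positive. A test confined to the endotoxin receptor, for instance, can clear protein preparations that still excite immune cells, probably through lipoproteins it cannot sense.

For you to be misled that way, T3 would have to fail to reach the medium. That happens in day-20 cerebral organoids, possibly because precursors retain it, so they need sonicates with unlabeled T3 to compete for deiodinase-3. Mature astrocytes, however, export their T3. Six wells per batch fit on one plate, so order three and sample the medium as planned.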